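Near-infrared probes are meant to track oxygen in working muscle. Readings at two source-detector spacings often agree, apparently excluding interference from fat. Yet both light paths cross the fat, so both probably understate the fall in oxygenation. Agreement cannot expose a weakness that two measurements share.

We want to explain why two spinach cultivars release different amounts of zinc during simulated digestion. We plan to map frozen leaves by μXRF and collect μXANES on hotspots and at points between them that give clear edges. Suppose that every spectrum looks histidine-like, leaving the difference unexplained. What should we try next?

Both sets of points must pass one signal requirement, so they can agree while missing the same material.

| Muscle | Leaf |
|---|---|
| Two spacings | Points on and off hotspots |
| Both include fat | Both may exclude dilute tissue |
| Oxygen fall probably understated | Forms at high loading probably overstated |

Abandoning speciation as an explanation would be premature. A clean off-hotspot point may still be moderately zinc-rich, while unsampled tissue holds most of the zinc with another ligand.

Next, compare hotspots with bulk XANES for each cultivar, using matched leaves kept frozen. Fit both with the same standards and energy calibration, and test whether a mixture of the microbeam spectra reproduces the bulk. A mismatch suggests a missed pool or a preparation artifact. Base the cultivar comparison on the bulk fits.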